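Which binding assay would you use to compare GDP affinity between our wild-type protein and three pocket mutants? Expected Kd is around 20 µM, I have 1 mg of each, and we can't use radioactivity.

I'd use microscale thermophoresis, titrating unlabeled GDP against fluorescently labeled protein. It needs only micrograms and can reach the high GDP concentrations that weakened mutants may require.

Label with a His-tag dye if possible, since amine labeling can modify pocket lysines. Use about 50 nM protein and 16 twofold GDP dilutions starting at 2 mM, in 50 mM HEPES pH 7.5, 150 mM NaCl, 5 mM magnesium chloride and 0.05% Tween 20. Neutralize the GDP stock, optimize with wild type, then run three independent titrations per protein. If a mutant doesn't saturate, report its Kd as a lower limit.

Check A260/A280 first, because copurified nucleotide can distort the comparison. A ratio well above 0.6 suggests that nucleotide or nucleic acid needs removing.

If you lack the instrument or get no signal, measure fluorescence anisotropy in a low-volume plate, titrating protein to about 150 µM against 0.5 µM mant-GDP. Confirm that ordinary GDP competes, and budget carefully, as replicates could use most of your protein. If a ranking is enough, thermal shifts with SYPRO Orange across a GDP series are cheap and also reveal destabilized mutants.

Save ITC for confirming the wild-type value with leftovers, since one run at this affinity could take half a milligram or more.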